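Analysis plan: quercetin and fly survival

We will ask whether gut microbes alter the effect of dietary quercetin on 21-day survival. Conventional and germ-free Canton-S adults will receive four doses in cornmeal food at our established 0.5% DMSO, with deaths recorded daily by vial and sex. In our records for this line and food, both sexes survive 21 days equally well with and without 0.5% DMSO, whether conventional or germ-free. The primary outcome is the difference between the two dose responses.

Keep 0.5% DMSO throughout, including in the zero-dose vials. Dropping to 0.25% or less is warranted when a solvent level has been established only in conventional flies, since a level they tolerate, such as 2.5%, can kill germ-free adults. Here the records already cover the same germ-free line, diet and duration, so no reformulation is needed. For each sex, estimate quercetin's effect against the concurrent vehicle control within each microbial condition. Then compare those effects through a dose-by-condition interaction in a survival model that accounts for shared vials.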